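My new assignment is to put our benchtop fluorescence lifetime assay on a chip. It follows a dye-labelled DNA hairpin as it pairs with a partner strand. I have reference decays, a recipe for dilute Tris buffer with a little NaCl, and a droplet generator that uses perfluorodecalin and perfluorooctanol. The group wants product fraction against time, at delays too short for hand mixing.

Copying the recipe feels safe, but low salt can distort hairpin decays in this carrier without any matching effect in bulk. I might have guessed that extra salt would screen repulsion and drive DNA onto the interface. That predicts the wrong trend, because adding salt restores agreement. The mechanism remains unsettled.

I will therefore supply every aqueous inlet with 150 mM NaCl in 25 mM Tris, pH 7.5, plus 0.2 mM MgCl2, and work at 1 µM hairpin. Since that salt level comes from a single system, I must confirm that droplets reproduce the cuvette lifetimes and amplitudes of both hairpin and product. Otherwise I will raise salt further in both, keeping a better-passivating surfactant as my fallback. I also need equilibrated samples to stay constant down the channel, or I could be timing an interface effect.

With validated references fixed and normalised to unit total amplitude, I can fit F = (1−α)F_start + αF_product, including instrument response convolution. Then I will plot product fraction α against distance divided by measured speed.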